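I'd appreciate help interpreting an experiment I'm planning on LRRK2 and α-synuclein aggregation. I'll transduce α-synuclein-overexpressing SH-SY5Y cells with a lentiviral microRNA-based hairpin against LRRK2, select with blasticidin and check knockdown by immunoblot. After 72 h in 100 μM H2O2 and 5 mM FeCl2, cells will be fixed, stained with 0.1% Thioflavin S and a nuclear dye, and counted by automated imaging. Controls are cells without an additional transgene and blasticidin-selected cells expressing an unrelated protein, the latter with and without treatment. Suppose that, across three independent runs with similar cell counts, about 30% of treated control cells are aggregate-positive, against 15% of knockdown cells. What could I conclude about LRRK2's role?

Your knockdown rests on one hairpin, and neither control expresses a hairpin at all. Even microRNA-based designs repress other transcripts through seed matches, and altering iron handling, antioxidant defence or protein clearance could plausibly halve aggregation under this stress. The immunoblot confirms that LRRK2 fell, but not that its loss caused the change, and three runs would simply reproduce any off-target effect.

You could conclude that this construct reduces Thioflavin S-positive cells from about 30% to 15%, which is consistent with LRRK2 promoting aggregation but doesn't establish it. Add a non-targeting hairpin and a second LRRK2 hairpin with a different seed. Restoring aggregation with hairpin-resistant LRRK2 would be the strongest evidence.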